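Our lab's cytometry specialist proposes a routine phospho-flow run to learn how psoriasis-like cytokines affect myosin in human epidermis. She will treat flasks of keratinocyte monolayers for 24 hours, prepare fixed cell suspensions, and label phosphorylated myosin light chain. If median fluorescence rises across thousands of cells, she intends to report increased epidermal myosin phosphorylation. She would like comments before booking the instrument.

Change the sample to stratified epidermis and measure phosphorylation there directly. At 24 hours, these cytokines increase myosin light chain phosphorylation in keratinocyte monolayers but decrease it in reconstructed human epidermis. Counting more cells from flasks cannot correct that reversal. Soft gels retain the rise, and junction damage and nuclear YAP occur in both models, so neither offers a shortcut.

She should book the microtome, section treated and untreated airlifted cultures, and stain for mono- and diphosphorylated light chain. Her report should use the background-subtracted intensity per field, which she can expect to fall.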